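Whose clock am I using when I choose a time point? In my reading on bacterial stress, Bacillus subtilis reacts quickly to the energy-draining compound CCCP but needs hours with mycophenolic acid, probably because that drug works indirectly. Sampling both on CCCP's clock captures only the foot of the slower rise.

Then there are enzymes that dissolve bacterial walls. Run the assay just long enough for the normal protein to clear a turbid sample, and a mutant with a long lag scores nothing, although it would finish within hours. Both times, a borrowed timetable hides what the slower case can achieve.

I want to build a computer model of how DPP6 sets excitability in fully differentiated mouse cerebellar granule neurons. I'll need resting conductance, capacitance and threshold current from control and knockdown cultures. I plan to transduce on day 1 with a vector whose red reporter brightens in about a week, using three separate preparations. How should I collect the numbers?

I need final values, yet the handiest cue for starting is an unrelated marker that comes up early. Obeying such a cue means recording part of a change as the whole. The reporter would be my CCCP or normal enzyme, with the electrical phenotype trailing behind. I'd fit too small a DPP6-dependent conductance, and every simulation would inherit the error.

I can't watch a single sample continuously as the enzyme people do, so I need cultures that last. These neurons are still in electrical flux at days 8–10 and steady at about two weeks, when knockdown changes conductance much more. The likely explanation is maturation, on one laboratory's evidence. Dividing by capacitance or subtracting same-age controls won't repair an early measurement.

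I'll feed enough coverslips to reach day 18 and take all model parameters from interleaved recordings on days 14–18. Before accepting them, I'll confirm that controls fire strongly and repetitively, with resting potential and input resistance unchanged from day to day.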